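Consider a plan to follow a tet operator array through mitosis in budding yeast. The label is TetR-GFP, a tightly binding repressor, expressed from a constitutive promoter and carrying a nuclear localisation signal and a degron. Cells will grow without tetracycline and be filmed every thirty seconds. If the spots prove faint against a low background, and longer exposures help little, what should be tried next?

The design asks a protein to remain on its target while also hastening its destruction. If the degradation machinery can reach the bound form, sites are cleared even when the protein would have held on. The more slowly it dissociates, the greater the proportional loss of affinity.

This is the probable reason that degron-tagged GFP-LacI gives roughly 15-fold dimmer spots than its stable counterpart at low, matched background. For TetR it is a suspicion, of unknown size. If it applies, the array would be underfilled, and a usable locus might be abandoned. Longer exposures would help only slowly, since they collect more background too.

The next step is to change how the level is kept low, because free concentration alone does not fix occupancy. Build TetR-GFP without the degron, under a weak promoter. Image both versions with identical settings over overlapping expression ranges, and compare spots in cells with equal nuclear background. If the degron is responsible, the stable version should be brighter. In that case, film with it at the lowest expression that nearly saturates the array.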